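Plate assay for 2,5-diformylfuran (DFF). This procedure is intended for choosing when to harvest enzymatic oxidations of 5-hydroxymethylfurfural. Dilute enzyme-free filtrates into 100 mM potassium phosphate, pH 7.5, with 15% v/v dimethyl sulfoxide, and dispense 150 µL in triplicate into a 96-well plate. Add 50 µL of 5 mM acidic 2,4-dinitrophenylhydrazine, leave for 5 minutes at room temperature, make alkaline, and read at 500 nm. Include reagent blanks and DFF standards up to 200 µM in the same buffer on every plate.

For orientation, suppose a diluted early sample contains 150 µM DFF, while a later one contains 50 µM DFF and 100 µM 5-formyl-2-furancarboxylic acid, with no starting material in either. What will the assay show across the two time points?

Let's imagine we harvest at the wrong time despite clean blanks and a good standard curve. Could the reagent have run out? We add 250 nmol to at most 45 nmol of aldehyde groups in these samples, so that is unlikely.

What our standards can't reveal is another carbonyl compound. Dinitrophenylhydrazine reacts with aldehydes generally, and 5-formyl-2-furancarboxylic acid retains one. Its conjugated hydrazone will also absorb around 500 nm in alkali. We start with 300 µM aldehyde groups and end with 200 µM, half of them on the acid, while the concentration of reactive molecules stays at 150 µM. If the acid gives half of DFF's colour, our later sample reads as 100 µM DFF. If they respond similarly, as they might if DFF mostly reacts only once in five minutes, it reads near 150 µM.

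So we expect about 150 µM at first, then roughly 100–150 µM apparent DFF, with the exact value depending on the acid's response. The true threefold fall will look like a modest decline or a plateau, and we could harvest late while DFF is being overoxidised. We should choose the harvest time by HPLC that separates the furans, and run standards of the acid and of hydroxymethylfurfural, which also reacts, before relying on the plate.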